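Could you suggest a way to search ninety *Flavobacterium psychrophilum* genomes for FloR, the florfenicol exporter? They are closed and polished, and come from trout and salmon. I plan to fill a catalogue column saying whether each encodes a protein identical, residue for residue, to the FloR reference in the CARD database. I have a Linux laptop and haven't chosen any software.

The usual choice is CARD's Resistance Gene Identifier, RGI. It reports only matches that clear a set score, and a bar like that can shut out true examples that differ slightly from the model. In your species, even a full-length FloR at 99% identity can be graded Loose and omitted, which would matter if you were counting all carriers.

Your column, though, asks for exact identity. A variant gets a "no" whether RGI displays it or hides it, and an exact copy is reported as Perfect. Some variants may well be hidden, but none could change an entry.

Run `rgi main` with its defaults on each genome, and enter "yes" wherever floR has a Perfect hit. Record the CARD version so that readers know which reference you used.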